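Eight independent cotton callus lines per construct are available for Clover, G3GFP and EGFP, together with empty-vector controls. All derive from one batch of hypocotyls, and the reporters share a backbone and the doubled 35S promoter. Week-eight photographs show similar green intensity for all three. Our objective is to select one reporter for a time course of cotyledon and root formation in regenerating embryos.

These similar intensities reflect undifferentiated cells and may not persist. During embryogenesis, G3GFP tends to pale while Clover stays bright, so selection will wait for four-month embryos and regenerated organs.

Using constant imaging settings and matched stages, we will subtract empty-vector background and express each candidate's brightness relative to Clover. A decline from the callus ratio across lines will implicate the variant, because bright Clover demonstrates promoter activity. Shared fading will prompt promoter and tissue checks. Only a reporter that remains bright after differentiation will qualify.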